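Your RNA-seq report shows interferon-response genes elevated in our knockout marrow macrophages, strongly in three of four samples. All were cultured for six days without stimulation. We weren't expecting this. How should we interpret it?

Treat it as provisional, since three of four could reflect either culture conditions or a variable knockout phenotype.

- Check first whether those three share a harvest date, cage or reagent lot that controls don't. Endotoxin, mycoplasma, L929-conditioned medium and mouse infections can all induce these genes.
- If controls processed alongside them are quiet, the gene may restrain type I interferon signalling, or its loss may activate cGAS-STING. Confirm genotype and deletion in the fourth sample.

Repeat with co-housed littermates cultured together in fresh medium and recombinant M-CSF, measuring Ifit1, Isg15 and Irf7 by qPCR. Include freshly isolated marrow monocytes to see whether the signature precedes culture. If it holds, IFNAR1 blockade will test dependence on type I interferon. This also matters for any osteoclast assays, because interferon beta suppresses differentiation.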